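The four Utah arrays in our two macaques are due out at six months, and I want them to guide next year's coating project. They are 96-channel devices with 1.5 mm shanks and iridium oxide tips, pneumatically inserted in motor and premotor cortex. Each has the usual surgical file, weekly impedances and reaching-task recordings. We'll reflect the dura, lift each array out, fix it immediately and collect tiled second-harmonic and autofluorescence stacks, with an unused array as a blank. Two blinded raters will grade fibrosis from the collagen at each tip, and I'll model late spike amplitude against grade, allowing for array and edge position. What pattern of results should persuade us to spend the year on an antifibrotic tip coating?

The unused array will show what silicon, insulation and iridium oxide contribute optically, so I'm not very worried about mistaking device signal for collagen. Blinding covers rater expectation, and the model allows for edge effects. But the blank has never been pulled out through tissue, whereas every implanted tip will have travelled back along its track and through whatever has grown under the platform.

That makes my grade partly a record of where the tissue tore. A heavily scarred tip could slide out clean and leave its sheath in the cortex, while a healthy one could collect meningeal collagen on the way out. The reaction around tips within cortex is also largely glial, which second-harmonic imaging won't show. I can't say how much tissue will transfer, but two raters could agree perfectly on a misleading specimen.

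Even a true correlation could point to the wrong project. Fibrous growth beneath the platform can lift an array, drawing tips into superficial cortex or the capsule itself. Those tips would be collagen-rich and quiet because they had left the neurons, and a tip coating would probably not prevent that. Tilting would produce this within an array, so my array term wouldn't remove it, and impedances can't establish depth.

I'll therefore fix the arrays in place, perfusing if this is the terminal procedure, and take dura, array and cortex as one block, so that sections along the tracks give me tip depth and the collagen surrounding each tip. I'll commit the year only if collagen surrounds tips still at recording depth and tracks amplitude loss among channels at comparable depths, in both animals. Collagen mainly under the platform, with shallow tips, would direct the work towards meningeal encapsulation. If the animals must survive and lifting out is the only option, the tip grades won't decide the project either way.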